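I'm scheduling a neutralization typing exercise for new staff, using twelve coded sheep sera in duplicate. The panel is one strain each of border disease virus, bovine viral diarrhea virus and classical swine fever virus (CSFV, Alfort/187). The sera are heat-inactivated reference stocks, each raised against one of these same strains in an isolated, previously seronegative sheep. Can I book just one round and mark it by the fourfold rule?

Having one strain per species made me pause, because a test tuned to one variant can give a weak signal with another and so misidentify it. With field sera, that is a real risk. Sheep infected with a CSFV-related ovine pestivirus can react poorly with Alfort/187 and pass for border disease cases, unless genotype 2 CSFV is there to reveal them.

But this needs antibodies raised by a virus that the panel represents badly. Every one of your sera will be tested against the very strain that elicited it, so there is no unrepresented variant.

Book one round with the panel as it stands. Have the staff titrate in parallel to endpoint, divide the highest titer by the next, and assign a type when the ratio reaches four.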